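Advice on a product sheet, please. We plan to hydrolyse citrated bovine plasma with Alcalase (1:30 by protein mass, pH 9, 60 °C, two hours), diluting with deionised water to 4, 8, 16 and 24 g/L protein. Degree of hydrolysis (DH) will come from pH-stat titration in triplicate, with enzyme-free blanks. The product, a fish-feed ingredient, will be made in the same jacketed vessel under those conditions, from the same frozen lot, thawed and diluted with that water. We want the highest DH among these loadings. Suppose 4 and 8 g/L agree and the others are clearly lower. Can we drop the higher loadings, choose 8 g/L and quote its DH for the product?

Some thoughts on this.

My first question is whether the titration could flatter the dilute samples. Protein contains about 8 millimoles of peptide bonds per gram, so 8 g/L supplies roughly 64 millimolar, and an illustrative DH of 10 percent would consume about 6 millimolar base. Carbon dioxide absorption at pH 9 could matter on that scale, but the enzyme-free blanks account for it. A fixed uncorrected background would also inflate DH twice as much at 4 g/L as at 8, so their agreement argues against one. At pH 9 and 60 °C the new amino groups are almost fully deprotonated, making base consumption a good measure of cleavage.

Next I consider the plasma itself. It carries protease inhibitors, and its citrate binds the calcium that helps stabilise Alcalase. Going from 8 to 24 g/L triples the concentrations of both, along with those of any inhibitory peptides, so a lower DH at higher loading is believable even at a constant enzyme ratio. The ranking might change with another plasma lot or with hard process water, but production uses the same lot and the same deionised water. Whatever causes the decline should therefore act equally on the product.

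Heating and mixing would concern me on scale-up, but the vessel, temperature and two-hour duration are unchanged. Nor does it matter whether the concentrated mixtures would eventually catch up, since the product is defined at two hours. They might yield more hydrolysate per batch, but the stated goal is the highest DH.

I find no mismatch between what is measured and what will be made, and I am confident in the choice. Yes, drop 16 and 24 g/L and use 8 g/L, which matches the DH at 4 g/L with about half the water per unit of protein. Quote its blank-corrected mean and replicate spread as the pH-stat DH under those conditions.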